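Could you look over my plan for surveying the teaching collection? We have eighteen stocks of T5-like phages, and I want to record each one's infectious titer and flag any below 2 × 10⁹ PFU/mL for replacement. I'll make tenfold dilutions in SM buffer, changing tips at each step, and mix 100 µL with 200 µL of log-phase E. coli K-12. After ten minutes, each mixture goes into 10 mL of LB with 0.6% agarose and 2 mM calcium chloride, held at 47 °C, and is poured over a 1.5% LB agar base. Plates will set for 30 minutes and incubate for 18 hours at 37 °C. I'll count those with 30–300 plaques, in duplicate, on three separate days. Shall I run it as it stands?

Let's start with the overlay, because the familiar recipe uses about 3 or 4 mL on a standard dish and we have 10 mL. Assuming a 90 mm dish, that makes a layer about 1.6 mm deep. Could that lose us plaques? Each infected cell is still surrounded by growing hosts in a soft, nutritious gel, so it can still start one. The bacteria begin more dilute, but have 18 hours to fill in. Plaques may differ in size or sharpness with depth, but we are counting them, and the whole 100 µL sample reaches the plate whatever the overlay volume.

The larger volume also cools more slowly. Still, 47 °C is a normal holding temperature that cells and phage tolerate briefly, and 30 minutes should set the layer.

How firmly it sets deserves attention too, because starting an infection and producing a countable plaque are different things. If our count really represents the stock, it should stay the same when we make the gel a little softer. Nothing in the plan tests that, since every replicate uses 0.6% agarose. Agarose gels more strongly than agar and might restrict spread, but our concentration looks conventional, and argument alone would not tell us that the count suffers.

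Only plating such phages in different overlays reveals that it can. Conventional concentrations of either agar or agarose can give severalfold lower titers than 0.3% agar, and agarose gives smaller plaques even when dilute. Counts tend to level off around 0.2% to 0.3%, though we cannot assume that for every isolate. Since we are judging stocks against an absolute threshold, such a shortfall could have us replacing good ones.

So let's change the overlay to 0.3% ordinary agar, with the same calcium and 1.5% base. Ahead of the survey, we should plate one dilution series from a few stocks in 0.2%, 0.3% and 0.5% agar and confirm that the two softest agree. We can then hold the recipe fixed for all eighteen and apply the 2 × 10⁹ PFU/mL cutoff.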